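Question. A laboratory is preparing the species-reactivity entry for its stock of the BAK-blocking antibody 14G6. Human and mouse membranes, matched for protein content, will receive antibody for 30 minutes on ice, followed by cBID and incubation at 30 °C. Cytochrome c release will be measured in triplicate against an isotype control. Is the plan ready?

Model answer. Two different targets are being judged under a single condition. Such uniformity understates whichever lies further from its optimum, just as one growth medium can make a soil bacterium seem unable to produce iron scavengers that it makes abundantly on another carbon source.

Here the disadvantaged target is mouse BAK, which binds 14G6 slowly and remains largely free on ice. Warming it after cBID is added comes too late, because activation is irreversible. The entry would wrongly read "human only".

The plan therefore needs a pre-incubation at assay temperature. Add samples of both species given 0.1 mg/mL antibody for 30 minutes at 30 °C before cBID, together with warmed controls lacking cBID. Decide reactivity only then, and state the pre-incubation conditions in the entry.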